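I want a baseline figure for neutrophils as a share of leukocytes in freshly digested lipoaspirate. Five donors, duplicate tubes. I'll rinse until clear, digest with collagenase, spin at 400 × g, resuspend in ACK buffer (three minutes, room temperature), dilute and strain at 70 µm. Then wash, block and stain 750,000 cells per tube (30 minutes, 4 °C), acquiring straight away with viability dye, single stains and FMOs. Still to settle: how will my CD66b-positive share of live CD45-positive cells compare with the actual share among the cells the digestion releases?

Because your figure is a ratio, it shifts only if a step loses one kind of leukocyte preferentially or the gate counts something besides neutrophils. The ACK step could in principle do the first, since prolonged exposure damages nucleated cells. However, red cells burst quickly because their abundant anion exchanger and carbonic anhydrase drive rapid ammonium chloride loading, and leukocytes swell much more slowly. To pull a true 20% down to 15%, you would have to lose about 30% of the neutrophils while sparing everything else. That is unlikely after three minutes followed by dilution, cold staining and immediate acquisition.

The antibody reports surface CD66b, which generally remains easy to resolve after collagenase digestion. Activation during processing tends to raise it, making positive cells brighter without turning lymphocytes or macrophages into granulocytes. If there were no neutrophils at all, though, you would still see some positive events. Autofluorescent or sticky macrophages should be largely handled by your FMO, block and viability gate, but eosinophils really do carry CD66b. They are usually a small population in human fat, roughly a few percent of leukocytes or less, and would add that many points to your figure. This would matter mainly in a donor with very few neutrophils or unusually many eosinophils.

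I would expect your CD66b-positive share to be close to the actual share among the released leukocytes, with no appreciable distortion from ACK, so you can run the protocol as planned. Strictly, it is a granulocyte figure that sits slightly above neutrophils alone, and adding CD16 or Siglec-8 would separate the eosinophils if you need that precision.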